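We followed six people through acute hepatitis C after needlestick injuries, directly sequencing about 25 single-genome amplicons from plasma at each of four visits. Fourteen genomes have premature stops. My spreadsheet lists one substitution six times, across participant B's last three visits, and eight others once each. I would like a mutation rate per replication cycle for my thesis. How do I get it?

Repeats like B's arise when one defective genome leaves descendants, probably helped by intact genomes sharing its cell. At your depth, ordinary polymerase errors almost never match by chance.

First screen for host editing, especially guanine-to-adenine changes at tryptophan codons in APOBEC3 contexts. Edited sites mutate repeatedly, so give them their own rate and merge their repeats only with evidence of shared ancestry.

Elsewhere, count identical stops once per participant across all visits. Absent editing, you have N = 9 events rather than fourteen. Calculate μ = 3N/T, where T totals the possible stop-creating substitutions in every genome sequenced.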